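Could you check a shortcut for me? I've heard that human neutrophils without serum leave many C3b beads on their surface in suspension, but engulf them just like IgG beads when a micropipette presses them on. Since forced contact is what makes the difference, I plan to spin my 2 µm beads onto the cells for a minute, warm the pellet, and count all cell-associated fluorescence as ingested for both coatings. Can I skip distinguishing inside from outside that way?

A bound bead contributes fluorescence whether it is inside or outside, and external quenching removes only the outside contribution. You still need that distinction. Forced contact is just one possible explanation: the similar pipette mechanics hold for beads coated at 100 µg/mL C3b, and the suspension gap for 1 µg/mL. Other conditions differ too, and similar mechanics need not imply similar efficiency at all.

Use beads carrying an Atto647-labeled oligonucleotide, at matched opsonin densities. Shake ten per cell for 25 minutes at 37°C, alongside your spun samples if you like. Chill, split, and add buffer or complementary quencher oligonucleotide at 1 µM final. Fix after ten minutes on ice and run flow cytometry, checking that quenched free beads go dark. Within each donor, divide quenched by unquenched background-subtracted mean cell fluorescence.

To test your explanation, score engulfment per bound bead by pipette and in suspension with identical beads, cells, medium, temperature and time. A gap that disappears only by pipette implicates delivery or handling. Whether or not you spin, keep the quenched half.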